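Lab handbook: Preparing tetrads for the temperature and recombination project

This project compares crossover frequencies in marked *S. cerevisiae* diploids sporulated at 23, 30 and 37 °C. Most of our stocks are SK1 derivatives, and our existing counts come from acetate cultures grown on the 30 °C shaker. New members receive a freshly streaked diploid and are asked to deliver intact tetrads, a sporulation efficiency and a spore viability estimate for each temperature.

The choice that matters most is to sporulate on agar. At 37 °C, SK1 gives a lawn consisting mostly of asci, while a shaken flask gives so few that meiosis can look impossible. Try this procedure before turning the incubator down or resorting to a heat pulse.

1. Inoculate three or more colonies into separate 5 mL YPD cultures and grow overnight at 30 °C. These provide independent replicates. No acetate pregrowth is needed.
2. Centrifuge gently for two minutes and resuspend in 450 µL sterile water, to remove rich medium and concentrate the cells.
3. Spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Use plates at all three temperatures, or an effect of method could pass for an effect of heat.
4. Incubate for ten days. Shorter times are unvalidated and require a time course first.
5. Lift a quarter of the lawn into 1 mL water with a bent tip, taking more if it is sparse. Omit digestion so that tetrads stay together, and score within three days.
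6. Make two counts of at least 200 cells. Efficiency equals asci divided by the sum of asci and unsporulated cells. Record four-spored asci separately, because one-spored and two-spored asci raise efficiency without supplying tetrads.
7. Divide the tetrads required by their fraction of all cells to find how many cells to screen.
8. Dissect about 24 tetrads per condition, since appearance does not establish viability. This estimate excludes incomplete asci.
9. Check that fluorescent markers segregate 2:2, as a lost signal can be misread as recombination.

For an unfamiliar background, pilot plates and liquid together and choose by tetrad yield. Many strains fail at 37 °C even on agar, and the advantage does not extend to the cold. Direct evidence covers few strains, and why the plate procedure works is unknown.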